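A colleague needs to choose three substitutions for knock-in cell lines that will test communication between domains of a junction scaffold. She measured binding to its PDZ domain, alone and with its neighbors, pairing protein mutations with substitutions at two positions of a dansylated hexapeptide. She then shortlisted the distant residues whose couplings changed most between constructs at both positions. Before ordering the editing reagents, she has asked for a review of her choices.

Hold the order until the shortlist has been tested with a longer peptide. These couplings describe the entire complex, including the hexapeptide and its dye. Extending the ligand can erase strong distal couplings and bring the constructs' maps closer while barely changing affinity. Agreement between her two positions offers no protection, since both share the same truncation and label.

She should extend the peptide to about fifteen native residues and repeat the shortlisted cycles, plus a few near-zero ones, in both constructs. Each coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], using dissociation constants for the protein mutant, ligand mutant, wild-type pair and double mutant, respectively. Negative means a greater than additive loss of binding.

For each peptide, she should subtract isolated from multidomain couplings, replicate, and propagate errors. Residues whose differences exceed both the uncertainty and roughly 0.2–0.3 kcal/mol with both ligands are reasonable candidates. A difference that disappears is specific to the hexapeptide complex and is weak grounds for making a cell line. Evidence on length effects is too narrow to predict which candidates will survive.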